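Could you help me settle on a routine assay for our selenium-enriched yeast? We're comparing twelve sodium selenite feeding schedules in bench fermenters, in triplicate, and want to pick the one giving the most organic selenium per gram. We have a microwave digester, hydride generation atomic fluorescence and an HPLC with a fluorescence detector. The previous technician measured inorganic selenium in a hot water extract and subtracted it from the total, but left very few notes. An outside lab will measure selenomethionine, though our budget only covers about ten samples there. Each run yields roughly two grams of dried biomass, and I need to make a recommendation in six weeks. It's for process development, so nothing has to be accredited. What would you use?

I'd keep the difference method for all 36 runs and use the outside selenomethionine analyses to choose between the finalists. It suits your equipment, but counts elemental selenium as organic, which can flatter heavy feeding schedules. Pink or red biomass is a warning sign.

Wash the yeast thoroughly before drying. For total selenium, microwave-digest duplicate 100 mg portions in 5 mL nitric acid and 2 mL peroxide. Evaporate gently to about 1 mL, never to dryness, then heat in 5 to 6 M HCl at 90 to 95 °C for 30 minutes, because only Se(IV) forms the hydride. Dilute and read by atomic fluorescence. Sulfamic acid helps if residual nitrogen oxides suppress the signal.

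For inorganic selenium, extract 200 mg in 10 mL water at 90 °C for 30 minutes, centrifuge and filter. Apply the same HCl treatment without the digestion, which would convert soluble organic selenium too. Check a few extracts by standard addition, and use antifoam if they froth. Each batch should include a blank, a selenite spike and a control yeast, ideally SELM-1. Aim for 90 to 110% recovery.

Spend week one checking the method and booking the outside lab, then measure runs as they finish and ship by week four. Send all three replicates of your best three schedules, plus one blind duplicate. Ask for results expressed as selenium, which is about 40% of selenomethionine by mass. Good yeast typically has 60% or more of its selenium in that form. If the rankings disagree, trust selenomethionine, and break ties on biomass yield.

Your HPLC could measure selenomethionine after hydrolysis and OPA derivatisation, but resolving it from far more abundant amino acids takes development. I'd only pursue that if this becomes a long-term assay.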